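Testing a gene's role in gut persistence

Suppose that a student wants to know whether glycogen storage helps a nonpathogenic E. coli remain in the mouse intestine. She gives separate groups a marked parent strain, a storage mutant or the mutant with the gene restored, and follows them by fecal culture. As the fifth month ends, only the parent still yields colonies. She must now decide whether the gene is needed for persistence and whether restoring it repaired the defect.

The decisive step is to culture gut contents at necropsy from all mice, however long their feces have been negative. Plate weighed, homogenized contents of the proximal small intestine, ileum, cecum and colon separately on selective medium, then compare CFU/g and positive fractions within each region.

Detectable shedding can end months before carriage does. A seemingly lost mutant may be confined to the lower gut, while its complement may approach the parent's internal loads. Since this has been examined in only one strain background, the student should check it by pairing each mouse's segments with a final pellet.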